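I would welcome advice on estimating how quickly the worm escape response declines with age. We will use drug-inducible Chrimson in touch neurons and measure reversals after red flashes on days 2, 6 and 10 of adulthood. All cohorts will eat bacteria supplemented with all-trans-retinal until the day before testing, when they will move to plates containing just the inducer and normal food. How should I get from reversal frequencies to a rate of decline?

First secure the retinal supply, since your transfer removes it just as Chrimson production begins. Weak reversals could then reflect inactive opsin and distort the age curve.

Worms with heat-shock Arch lose their whole paralysis response if retinal stops within three hours of induction, yet tolerate its removal at 24 hours. Perhaps unbound retinal is soon exhausted while bound retinal stays put, or perhaps a further day's feeding stocks the animal. Chrimson, drug induction and older animals might each change that timing.

1. Add retinal to the inducer plates, starting with 500 µM in the bacterial suspension.
2. At each age, run about fifteen worms apiece on continuous retinal, no retinal and your original schedule, inducing them together and scoring at the same interval.
3. If your original schedule gives fewer reversals than continuous feeding, restore retinal for three hours and flash again.
4. Fit reversal probability against age by logistic regression, accounting for batch and holding induction time and light intensity constant.

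Take your rate of decline from the continuously fed cohorts.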